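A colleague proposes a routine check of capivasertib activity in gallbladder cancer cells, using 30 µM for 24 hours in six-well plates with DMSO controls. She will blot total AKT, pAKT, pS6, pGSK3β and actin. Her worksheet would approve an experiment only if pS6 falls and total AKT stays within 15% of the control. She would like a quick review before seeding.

The 15% requirement could reject her successful experiments, because this treatment lowers total AKT signal along with pS6 while raising pAKT. She should check both AKT responses in about three pilots, with viability, and set her limits from those.

Her opening criterion should be even actin with reduced pS6, backed by reduced pGSK3β. If total AKT holds in her line, she can expect stable bands. If it falls while actin stays level, she should delete the 15% requirement and approve experiments that meet that criterion.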